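A competitive antibody assay is meant to tell how much intact antigen a vaccine holds. I read that the preservative thimerosal follows the sample onto the detection plate and lowers the signal, possibly by damaging the proteins there. Since low signal means more antigen in that format, potency can be overstated.

PCR on sheep nasal swabs has a related difficulty. Something in the extracts, possibly background DNA, inhibits amplification so much that tenfold dilution uncovers more mycoplasma carriers. In both, pipetting in the sample also delivers something that weakens detection.

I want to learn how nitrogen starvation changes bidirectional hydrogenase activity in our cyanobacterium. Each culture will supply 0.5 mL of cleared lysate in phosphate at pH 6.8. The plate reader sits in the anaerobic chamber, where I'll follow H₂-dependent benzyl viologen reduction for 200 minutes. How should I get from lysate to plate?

Straight transfer would deliver everything soluble in the cell to a delicate reaction, and such passengers can depress the response. My equivalent of the preservative or swab inhibitor is probably a small molecule or leftover oxygen. As with PCR, the error would be downward, and I might mistake suppressed enzyme for scarce enzyme. A matched reference, which serves for vaccines, wouldn't restart a trace that stops after half an hour.

Since anoxic handling may not suffice, I'll desalt each lysate inside the chamber, using a 5 mL column washed with 25 mL of anoxic buffer. Then I'll measure protein and adjust to 0.5 mg/mL with fresh reduced glutathione at 2.5 mM. The thiol's benefit is particular to this system, and together the steps should roughly double the peak rate and prolong activity.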